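How dead is a dead control? Consider an adrenaline receptor mutated to disconnect it from signalling. Overproduce it in cells and it still triggers a substantial calcium signal, probably because a little working receptor goes a long way.

Or take bacteria lacking an enzyme that supplies the surface sugar used by the antibacterial protein colicin N. They still spill potassium when it arrives, possibly because traces of sugar suffice. Both controls are impaired, and both retain enough function to matter.

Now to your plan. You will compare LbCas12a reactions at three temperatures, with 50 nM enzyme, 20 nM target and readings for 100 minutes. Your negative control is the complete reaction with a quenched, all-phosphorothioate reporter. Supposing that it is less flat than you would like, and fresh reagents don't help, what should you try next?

Your negative also rests on an impairment, and small remainders become visible when a readout accumulates them. The sulfur-bearing backbone is your mutation, and released dye is your calcium or potassium. You could spend weeks hunting contamination while subtracting real activity.

LbCas12a can cut phosphorothioate reporters, and 2′-O-methyl ones too, even when every position is modified. Other groups' results are mixed, so first omit the target and see whether the rise disappears. If it does, order locked nucleic acid throughout. Don't save money with a partial version, which only slows or shifts cutting. Test the replacement at 200 nM for 150 minutes at each temperature, requiring matching traces with and without target while plain DNA climbs.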